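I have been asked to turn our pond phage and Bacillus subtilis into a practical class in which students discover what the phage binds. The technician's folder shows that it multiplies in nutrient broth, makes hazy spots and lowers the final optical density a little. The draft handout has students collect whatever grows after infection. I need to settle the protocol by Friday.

I need the parent to die first. If broth-grown cells carry little receptor, students will mostly collect sensitive survivors. I'll run broth and defined media side by side, at 10⁵ CFU/mL, with and without one phage per cell. For each, I'll divide the infected growth curve's area by the control's, looking for a small ratio and visibly clear wells. That medium then goes into every stage, including precultures, restreaking and confirmation, since switching back could make the parent look resistant. This doesn't work in everyone's hands, so I'll rehearse it and retest survivors.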